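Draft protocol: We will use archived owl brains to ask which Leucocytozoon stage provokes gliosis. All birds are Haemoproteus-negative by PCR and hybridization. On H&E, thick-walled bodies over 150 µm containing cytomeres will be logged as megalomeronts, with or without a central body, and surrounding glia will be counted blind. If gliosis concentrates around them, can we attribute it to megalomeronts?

Comments: Coinfection is the obvious concern, but both tests argue against it. More troubling is that a silhouette decides identity. Unrelated things can share a shape, and all get counted under one name. In virus-infected bacterial cultures, for instance, software scores clumps as biofilm even when the cells cannot make biofilm matrix.

Here, ordinary meronts packed in a blood vessel can imitate one walled megalomeront about 300 µm across. You might blame megalomeronts for damage around blocked vessels. Such clusters are known from very few birds, but need excluding before you draw that conclusion.

1. Cut adjacent 2 µm sections, and search further levels for a central body, the enlarged host nucleus.
2. Stain for smooth muscle actin, using normal vessels as controls.
3. Look for a cellular lining, erythrocytes within an intact wall, and vascular branches.
4. Record a cluster where actin and anatomy agree, a megalomeront where one enlarged cell has a central body, and otherwise an undetermined stage. Analyse gliosis separately for each.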